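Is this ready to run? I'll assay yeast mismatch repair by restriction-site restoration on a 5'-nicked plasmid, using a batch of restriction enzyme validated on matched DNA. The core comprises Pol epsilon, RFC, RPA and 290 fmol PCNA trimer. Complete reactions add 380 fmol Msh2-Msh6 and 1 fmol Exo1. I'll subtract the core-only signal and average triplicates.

Poor digestion would be the usual fear, but your enzyme is validated.

You are adding a second user of a fixed partner, which can diminish whatever the first was doing. In peptide searches, surplus candidates similarly steal spectra from correct sequences. With Pol delta, Msh2-Msh6 slightly exceeding PCNA nearly removes the slow, flap-bearing displacement product, and yield recovers only with nuclease. That suppression needs PCNA interaction, possibly competitive, but no mispair binding, and it makes a core-only blank too high.

It requires a displacement background to suppress, however. Your polymerase is Pol epsilon, which doesn't displace strands, so there is no such signal to lose when Msh2-Msh6 goes in. Run the triplicates and subtract the core-only lane as planned.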